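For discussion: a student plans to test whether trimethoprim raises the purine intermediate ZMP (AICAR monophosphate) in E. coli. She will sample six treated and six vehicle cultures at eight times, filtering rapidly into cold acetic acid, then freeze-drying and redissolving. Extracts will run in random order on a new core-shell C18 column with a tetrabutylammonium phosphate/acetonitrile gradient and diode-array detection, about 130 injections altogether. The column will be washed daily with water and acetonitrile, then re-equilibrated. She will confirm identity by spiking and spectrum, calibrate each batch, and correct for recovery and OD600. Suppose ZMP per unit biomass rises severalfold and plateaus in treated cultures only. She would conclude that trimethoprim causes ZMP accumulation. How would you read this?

I would start with whether there is enough ZMP to see. A few millilitres of culture at moderate density contain roughly a few microlitres of cell water. At 0.1 to 1 mM inside cells, that gives around 0.3 to 3 nanomoles, and injecting a tenth gives tens to hundreds of picomoles. This is measurable by UV and far below detector saturation or column overload, so the plateau is unlikely to be an instrumental ceiling. Control levels may lie near the quantification limit, which would blur the exact fold change without reversing its direction.

The column deserves some thought. Tetrabutylammonium loads onto C18 slowly, and daily washing strips some off, so retention could drift over 130 injections. However, she re-equilibrates, calibrates each batch and randomizes the order. Drift or column ageing would add scatter across both groups, and could hardly create a time course in treated cultures alone. A coeluting metabolite is possible, but spiking and a matching spectrum make it an unlikely source of a severalfold rise.

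Metabolite pools can turn over in seconds, but rapid filtration into cold acid limits that opportunity. ZMP should tolerate mild acid and freeze-drying, and recovery is corrected. Trimethoprim can elongate cells and alter biomass per OD600, though I would expect a shift of tens of percent, too small to explain the result.

The biology also fits. Blocking dihydrofolate reductase depletes the formyl donor that PurH needs to consume ZMP. An earlier step in purine synthesis also uses folate, so inflow may slow as well, making a plateau reasonable. Her conclusion does not depend on proving that mechanism.

I would go ahead as planned and accept her reading. I am fairly confident that this result would show trimethoprim causing ZMP accumulation under her growth conditions, with little risk that the method produced it.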